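How far can a reagent sold as specific be trusted? Antibody against Ly6G is used to remove neutrophils, one kind of white cell, from mice. In allergic lungs, many eosinophils, another kind, also display Ly6G. They can vanish too, probably by direct depletion, and their work is then attributed to neutrophils.

Likewise, PCR primers meant for the diatom genus *Pseudo-nitzschia* also amplify a different diatom in Arctic water. Its product has a plausible length, so it enters the species list. Both tools meet populations that their reputations never took into account.

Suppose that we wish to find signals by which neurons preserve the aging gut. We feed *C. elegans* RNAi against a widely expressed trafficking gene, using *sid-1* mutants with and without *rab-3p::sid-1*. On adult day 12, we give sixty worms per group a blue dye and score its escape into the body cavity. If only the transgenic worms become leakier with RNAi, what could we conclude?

The site of action is being inferred from one targeting device, late in life. When such a device reaches additional cells, their contribution is booked to the intended ones. The promoter corresponds to the antibody or primers, and old age to the inflamed lung or polar sea. Local damage to the gut could thus be reported as a message from neurons. The nontransgenic control cannot help, since it loses the intended and unintended silencing together.

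Which tissue intrudes has to be learned by observation. Transgenes driven by *rab-3* can be expressed in the intestine from about adult day 5, and a *rab-3p::sid-1* strain can respond to RNAi against an intestinal gene. A late-life effect, on barrier function or lifespan, therefore implicates neurons, intestine or both. Measure silencing of a fluorescent reporter in both tissues through day 12, and repeat the dye assay with intestine-only knockdown. Similar leakiness would mean that the gut could explain the result. An intact barrier despite verified knockdown would strengthen the case for neurons.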